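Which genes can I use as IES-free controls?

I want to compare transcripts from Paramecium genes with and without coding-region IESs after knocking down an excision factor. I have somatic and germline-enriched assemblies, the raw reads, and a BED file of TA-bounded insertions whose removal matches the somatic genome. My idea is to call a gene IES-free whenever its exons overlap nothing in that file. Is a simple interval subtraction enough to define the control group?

Best answer: Subtraction works only once the BED file is complete, and yours may label a gene IES-free when it actually carries two. If just one or a few retained nucleotides lie between two IESs, the alignment shows a single insertion. Removing that as one piece also deletes the retained nucleotides and an extra TA, so the junction is wrong and the locus never reaches your file. Such pairs do occur in exons.

Start by regenerating the calls, trying every equivalent gap position and writing the rejects to their own file. Next, map your germline-enriched reads onto the somatic genome and call sites where unusually many alignments stop. Leave TA out of the calling criteria, then check that nearly all sites have one anyway. For sites missing from your BED file, pull out the corresponding reject or assemble the local reads.

Now comes the part that protects your controls: ask whether two deletions explain each leftover locus. The somatic junction should show two TAs close together, and the germline segment should contain those TAs internally with an identical spacer. Search down to one base, and up to the distance at which your aligner dependably reports separate gaps.

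Add both elements if each has TA boundaries and meets your confident minimum, roughly 26 bp with one TA counted. Deleting both must give the exact somatic sequence, with length 1 + length 2 = net insertion length. Label any split that is not unique.

Verify the spacer and outer junctions in reads, since an AT-rich genome offers many accidental matches. The procedure's error rate is unknown, so also check a sample by PCR and sequencing on new DNA.

Then do your subtraction, leaving genes with unresolved sites out of the controls. Probably few genes will move, but each would have been a misleading control. You can gauge sensitivity with cloned IESs, though they may include no pairs.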